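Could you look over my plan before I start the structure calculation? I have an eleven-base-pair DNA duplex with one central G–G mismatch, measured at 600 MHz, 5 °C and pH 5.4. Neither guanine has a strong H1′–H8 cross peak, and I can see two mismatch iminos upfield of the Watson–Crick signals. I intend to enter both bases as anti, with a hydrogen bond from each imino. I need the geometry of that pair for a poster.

Hold off on those restraints. Your observations also fit a Hoogsteen pair whose guanines keep swapping syn and anti positions. Swapping smears the syn cross peak, and only the anti imino need be bonded, since cold acid keeps the exposed one visible. Make that your starting model.

Order the duplex with N1-methylguanosine at one mismatch position to fix the orientation, then run an aromatic carbon–proton HSQC. A C8 roughly 4 ppm downfield of the anti guanines indicates syn. Apply the result to your original DNA only if one mismatch imino vanishes and the rest hardly shift.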